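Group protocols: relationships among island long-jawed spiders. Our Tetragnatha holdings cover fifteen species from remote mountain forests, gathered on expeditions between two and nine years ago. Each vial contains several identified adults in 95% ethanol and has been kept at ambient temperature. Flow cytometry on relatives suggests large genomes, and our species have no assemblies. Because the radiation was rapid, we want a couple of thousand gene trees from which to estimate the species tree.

Extract RNA from the spiders already in the vials and sequence amplified cDNA before planning another expedition. Years in 95% ethanol need not ruin transcripts, probably because dry tissue degrades slowly. A few thousand common single-copy genes, with BUSCO recovery near 90%, is a fair planning target. DNA seems safer, but baits retrieve only their targets, and shotgun sequencing of large genomes mostly buys noncoding reads and fragmented genes.

1. Run a small first batch that includes the earliest expedition's material. How often specimens fail is not known, so let this batch set your expectations.
2. Put one adult aside as a voucher, because grinding is destructive. Dry another on filter paper and crush it whole in a tube over liquid nitrogen.
3. Isolate total RNA using 900 µl of TRIzol and 8 µl of glycogen, which improves recovery of small amounts. Larger animals need larger volumes.
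4. View each extract on a Bioanalyzer Pico chip and advance those with the best overall size profiles. Integrity scores mislead when 28S rRNA is naturally split.
5. Synthesize and amplify cDNA by a low-input method, so modest yields suffice, and build Nextera XT libraries.
6. Remove short and long fragments with a two-sided bead cleanup, leaving 500–700 bp to suit 250 bp paired reads. Allow about one HiSeq 2500 rapid lane's output for all fifteen.
7. Join overlapping reads with Trinity or rnaSPAdes. Merge redundant transcripts with CD-HIT at 90% identity, predict coding regions from the longest, and filter out prey and microbes, which would distort gene trees.
8. Report complete and fragmented BUSCOs separately and plot coverage to reveal 3′ bias. Reassemble read subsets to learn whether deeper sequencing would pay.
9. Identify orthologs with HaMStR against curated arachnid OrthoDB groups at an E-value under 1e-20, and compare with de novo OMA groups to expose doubtful assignments. Accept alignments of 200 or more amino acids with at most half their data missing.
10. Retry failed species with spares, since individuals vary, before resorting to DNA or fieldwork.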